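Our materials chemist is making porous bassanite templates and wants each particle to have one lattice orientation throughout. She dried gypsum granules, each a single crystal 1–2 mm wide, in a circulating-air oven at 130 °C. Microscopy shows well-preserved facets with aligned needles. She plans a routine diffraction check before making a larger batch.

Switch to gypsum milled below 35 µm, and dehydrate it afterwards, allowing an hour at 130 °C. Verify several porous particles by rapid electron diffraction, looking for the same single-crystal pattern across each one.

The present granules will probably be disordered inside, however regular their facets and needles look. Circulating air cannot reach water held within a millimetre-scale crystal, and that water is thought to dissolve gypsum and redeposit it as unaligned bassanite. Fine particles let it escape. The largest workable size is unknown, so test coarser fractions before adopting them.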